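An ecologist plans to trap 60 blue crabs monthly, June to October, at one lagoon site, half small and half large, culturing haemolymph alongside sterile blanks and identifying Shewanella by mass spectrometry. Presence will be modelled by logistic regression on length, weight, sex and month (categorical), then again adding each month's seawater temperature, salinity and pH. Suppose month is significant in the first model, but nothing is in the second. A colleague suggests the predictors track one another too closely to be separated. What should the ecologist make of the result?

With one site and one set of water readings per month, every crab caught in a given month has the same temperature, salinity and pH. There are about 300 crabs but only five environmental observations. Categorical month already fits a separate level for each of those five occasions, so the three water variables are exact linear combinations of the intercept and month terms. They add no information, and their coefficients cannot be estimated separately from month. Software will drop terms or return arbitrary, unstable estimates, and more crabs per visit would not help. Length and weight also overlap, but that mainly blurs their own coefficients.

The colleague is therefore right, and the lost significance is no evidence that season or water conditions are unimportant. The ecologist should discard the second model and report from the first that Shewanella prevalence differed among sampling months, treating plots against the water readings as descriptive. Identifying a driver would require more dates, sites or years in which temperature, salinity and pH vary separately.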